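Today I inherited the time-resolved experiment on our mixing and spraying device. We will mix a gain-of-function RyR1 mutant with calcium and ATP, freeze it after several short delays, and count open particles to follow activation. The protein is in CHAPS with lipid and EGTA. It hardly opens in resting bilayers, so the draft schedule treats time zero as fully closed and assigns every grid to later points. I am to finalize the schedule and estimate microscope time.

Everything rests on that closed starting point, and I cannot assume it. CHAPS with lipid can itself act as an activator. A mutant with weakened closed-state contacts could be mostly open in the syringe while wild type stays shut. I would then mistake opening that preceded mixing for very fast activation.

1. I will get bilayer recordings of both genotypes with 2 mM ATP at 40 nM free calcium. Resting traces hide sensitization because neither channel does much. If the stimulated mutant is far more active, I will plan for a possible open majority at time zero.

2. I will add a buffer-only mix for each genotype, matching detergent, buffer, grid support, spraying and processing. Mutant fractions are interpretable only beside that wild-type control.

3. I will classify pilots of those baselines first. States must come from the inner helices and gate radius, since an intermediate cytosolic shell can sit above an open pore.

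4. I will budget N/(p × f) micrographs per point, with N the particles required, p the usable yield per micrograph, and f the rarest wanted state's fraction. A closed fraction of one fifth would mean five times the collection for an all-closed sample. The mutant may also resolve less well and need extra.

5. If there is no usable closed class, I will try calcium-free calmodulin with both proteins and repeat the baselines, as it may shift them differently.

6. I will compare closed with closed and open with open, and check that baseline open fractions rank like the stimulated recordings. I will not call them physiological open probabilities.

The evidence for this bias is narrow, and detergent is only its probable cause. Our mutant might stay closed, so the pilot will decide whether the time course goes ahead.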